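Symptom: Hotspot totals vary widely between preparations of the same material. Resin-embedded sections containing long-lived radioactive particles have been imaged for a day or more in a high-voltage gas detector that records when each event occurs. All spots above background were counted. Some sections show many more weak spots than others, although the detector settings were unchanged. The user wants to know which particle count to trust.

Plot every spot's counts against time, using about 25 equal bins from the existing run and retaining its first hours. Real particles give a level trace within counting noise. Surface air pockets usually give one that ramps up for around 4–10 hours and then holds. Dust and electronic discharges usually start strong and weaken. Either kind of artifact can also be erratic. A level trace built from very few events is inconclusive.

Then measure the sections. Pockets can add weak, nonradioactive spots when thickness exceeds about 100 µm, which may explain the disagreement.

Do not clear a spot because it moves with the sample, since a pocket does too. Energy spectra are also unreliable for this purpose, and a brightness cutoff can lose half or so of the real particles against a radioactive mineral background while still admitting false ones.

For doubtful spots, look for bubbles or pits on an aligned electron microscope image. If needed, polish below 100 µm, blow off dust and reacquire, accepting the loss of some grains. Give the thickness with separate totals for steady sources, likely artifacts and undecided spots.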